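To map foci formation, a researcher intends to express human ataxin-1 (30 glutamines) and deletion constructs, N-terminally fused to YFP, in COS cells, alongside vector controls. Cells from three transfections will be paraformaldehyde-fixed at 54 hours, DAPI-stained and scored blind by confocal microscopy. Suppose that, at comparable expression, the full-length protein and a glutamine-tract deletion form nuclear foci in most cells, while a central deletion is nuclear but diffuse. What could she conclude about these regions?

A construct could lack nuclear foci simply because it is scarce or cannot enter the nucleus. Here expression is comparable and the central deletion is nuclear, so neither explains its diffuse pattern. All constructs carry the same YFP tag, so the tag does not account for the difference either, and blind scoring across three transfections makes the comparison credible. Removing the glutamines leaves foci in most cells, whereas removing the central region loses them.

She could conclude that, in COS cells under these conditions, the glutamine tract is dispensable for ataxin-1 foci formation, while the central region is required for foci but not for nuclear localisation.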